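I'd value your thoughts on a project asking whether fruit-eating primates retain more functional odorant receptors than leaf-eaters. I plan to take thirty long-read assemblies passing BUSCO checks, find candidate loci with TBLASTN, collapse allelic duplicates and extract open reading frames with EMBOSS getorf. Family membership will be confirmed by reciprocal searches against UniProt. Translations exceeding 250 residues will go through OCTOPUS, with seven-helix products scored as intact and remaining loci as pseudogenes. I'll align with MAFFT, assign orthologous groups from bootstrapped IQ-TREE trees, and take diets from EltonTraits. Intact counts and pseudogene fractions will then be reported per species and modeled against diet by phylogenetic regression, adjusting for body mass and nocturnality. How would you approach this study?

Your comparison depends on annotation errors being small beside the dietary effect. Primates carry roughly a few hundred to eight hundred intact odorant receptors, and diet might plausibly account for differences of tens of genes. Collapsed tandem arrays could matter at that scale, but long reads span these roughly one-kilobase genes easily, and you already handle allelic duplicates. Using getorf is reasonable because the coding regions generally lack introns, while the regression addresses ancestry and nocturnality.

The seven-helix requirement could introduce a much larger error. OCTOPUS predicts topology from sequence, and some odorant receptor helices, particularly the seventh, are only modestly hydrophobic and can be missed or merged with a neighbor, although reports are mixed on how often predictors miscount GPCR helices. As a rough illustration, if each helix were called correctly 95 percent of the time, all seven would be recovered in only about 70 percent of proteins. A species with 400 intact genes would then have 120 relabeled as pseudogenes. Even 98 percent accuracy would misplace about fifty, comparable to the effect you are seeking.

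Those errors need not cancel across species. Close paralogs will tend to fail together, so an expanded subfamily could appear as extensive gene decay. Conversely, a disrupted receptor could pass the 250-residue cutoff, well below the usual length of about 310, and still receive seven predicted helices. Reciprocal searches establish family membership, so they would catch neither mistake.

I would keep the study but change how intact genes are defined. Use your MAFFT alignments to require a near-full-length reading frame spanning all seven helical regions of known receptors, without premature stops, frameshifts or major deletions, and call pseudogenes only where there is an identifiable lesion. I'm fairly confident that the helix count risks distorting both reported measures, though I can't predict which way it would move the diet association.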